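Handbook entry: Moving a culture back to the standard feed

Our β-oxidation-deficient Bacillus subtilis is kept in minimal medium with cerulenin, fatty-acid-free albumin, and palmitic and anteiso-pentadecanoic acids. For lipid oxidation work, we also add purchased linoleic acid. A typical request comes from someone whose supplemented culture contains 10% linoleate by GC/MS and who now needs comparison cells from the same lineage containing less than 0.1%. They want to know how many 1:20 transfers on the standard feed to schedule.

Schedule two transfers, using the following procedure.

1. Ask whether the cells can make the chain you want to remove. Counting transfers is unreliable for native fatty acids, because any synthesis that escapes cerulenin could replace them. That job calls for extended passaging with GC/MS at each transfer. Linoleate is a purchased supplement that B. subtilis does not synthesize, so nothing replaces it once it is withdrawn, and the ordinary carryover calculation applies.

2. Calculate the number of transfers. The expected abundance is the starting abundance divided by 20 for each transfer. Starting from 10%, one transfer leaves 0.5% and two leave 0.025%. Two are therefore enough, with a fourfold margin below the limit.

3. Record the OD600, then pellet the cells and wash them in warm standard medium. Resuspend them at the recorded density. Washing matters because albumin in the old medium carries linoleic acid that was not counted in the measurement of the cells.

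4. Dilute 1:20 into standard medium in a clean flask, adding fresh cerulenin as usual. Use the fatty-acid-free grade of albumin, since ordinary albumin can bring linoleate with it.

5. Regrow the culture to the recorded OD600. Dilution alone does not change the composition of a cell. The share of linoleate falls only as the cells build new membrane from other chains.

6. Repeat the dilution and regrowth once, then harvest. The biomass has now expanded 400-fold since the wash, so additional transfers would cost time without being needed for this limit.

7. Write down the starting measurement, both dilutions and the final densities, so that someone else can repeat the calculation. Enter the result as an estimated linoleate carryover of about 0.025%. This figure describes linoleate only, which is all that the request requires.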